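To detect axons stalling at a turn, embryologists divide a nerve tract's greatest width beyond the turn by its width at the turn. Simply asking whether the target is reached would miss the problem, because some axons usually carry on.

Pharmacologists, for their part, test inhibitors across whole stimulus curves. In vascular muscle, the strongest stimulus can produce a full response despite weakened kinase signalling, probably because little kinase is needed. Both professions are avoiding a measure in which a part can pass for the whole.

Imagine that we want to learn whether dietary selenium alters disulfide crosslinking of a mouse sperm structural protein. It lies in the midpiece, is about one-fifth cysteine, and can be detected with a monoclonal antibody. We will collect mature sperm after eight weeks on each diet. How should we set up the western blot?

Here a few bonds could pass for the full set, just as a few axons or a little kinase can. We should suspect that both groups will run entirely as oligomers without reductant, and that we could wrongly declare diet unimportant.

So build a curve of your own, this time by breaking bonds gradually. Extract with N-ethylmaleimide, then explore 0, 1, 4, 10 and 30% β-mercaptoethanol at equal protein concentration and heating. No analogy predicts that upper range: some cysteine-rich proteins simply remain partly linked at ordinary reducing doses. Transfer the wells with the gel, and compare diets under partial reduction, where control sperm give both monomer and oligomer.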